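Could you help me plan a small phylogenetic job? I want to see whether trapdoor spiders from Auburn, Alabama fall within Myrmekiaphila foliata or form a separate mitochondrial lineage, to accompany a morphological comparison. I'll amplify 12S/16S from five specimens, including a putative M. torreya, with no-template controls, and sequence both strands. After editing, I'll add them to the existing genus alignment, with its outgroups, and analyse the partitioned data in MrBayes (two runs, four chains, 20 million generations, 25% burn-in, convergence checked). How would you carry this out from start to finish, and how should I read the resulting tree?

I'd extract DNA from legs, keep vouchers, amplify with the primers behind the existing alignment, and proceed if the blanks are clean. Then I'd assemble both strands, inspect the chromatograms, BLAST for contaminants, add the sequences with MAFFT and check ambiguous loops. I'd choose models for each partition and run MrBayes as planned, looking for split-frequency deviations below 0.01 and effective sample sizes above 200 before rooting the consensus on the outgroups.

Could the method decide the placement? That mainly happens with weak signal or very long branches, and is unlikely for well-separated congeners. A quick maximum-likelihood run would expose a fragile node. More relevant is that these linked genes record one maternal history, and sedentary trapdoor spiders often have deeply divergent populations within species.

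I'd go ahead. Auburn sequences nested among M. foliata, with posterior support of at least 0.95, would support mitochondrial membership. A supported clade outside it, especially one closer to another species, would indicate a separate lineage. A sister position could also be geographic structure, and weak support leaves placement unresolved. I'd check that the putative M. torreya joins its references, and claim a distinct species only if morphology agrees.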